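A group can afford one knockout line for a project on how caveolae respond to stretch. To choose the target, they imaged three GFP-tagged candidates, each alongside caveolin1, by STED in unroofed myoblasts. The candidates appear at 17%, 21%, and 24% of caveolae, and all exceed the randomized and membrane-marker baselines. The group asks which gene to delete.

**Should the highest score decide?**

No. Roughly 20% overlap fits either a subset-specific caveolar partner or a protein on the clathrin coats that frequently border caveolae. The knockout could target clathrin machinery by mistake.

**Does passing both baselines help?**

It cannot separate these possibilities, because neither baseline accounts for clathrin sitting next to caveolae.

**How should they choose?**

They should reimage each candidate with caveolin1 and clathrin together, then score caveolae one by one. They should favor a candidate that stays above chance beyond roughly 100–150 nm from clathrin edges, varying this unvalidated cutoff.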